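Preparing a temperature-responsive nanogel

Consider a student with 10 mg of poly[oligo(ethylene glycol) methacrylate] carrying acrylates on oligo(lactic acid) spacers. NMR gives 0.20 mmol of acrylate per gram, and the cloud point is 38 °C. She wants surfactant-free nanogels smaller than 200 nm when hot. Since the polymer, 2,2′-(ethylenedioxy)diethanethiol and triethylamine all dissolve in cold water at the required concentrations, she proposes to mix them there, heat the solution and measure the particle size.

The crosslinker and catalyst are small, water-soluble molecules, and nothing obliges them to follow the polymer when it collapses. This probably explains why aqueous heating can produce suitably small aggregates that redissolve on cooling. Precipitating all three components together from tetrahydrofuran (THF) gives particles of similar size that hold together.

The student should dissolve her polymer in 20 mL of THF. It contains 2.0 µmol of acrylate and so requires 1.0 µmol of dithiol, or about 0.18 mL of a 1 mg/mL THF stock. After adding catalytic triethylamine, she drips the solution without delay into 60 mL of vigorously stirred water at 70 °C. The water should be deionized, as salt enlarges the particles. Two hours at that temperature, vented in a fume hood, allows crosslinking and solvent evaporation.

Success is judged by light scattering below the cloud point. A nanogel swells and then contracts on reheating, while an uncrosslinked sample fades almost to background. Because the recipe rests on a single copolymer, failure calls for remeasuring the acrylate content and varying the dithiol and amine loadings.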